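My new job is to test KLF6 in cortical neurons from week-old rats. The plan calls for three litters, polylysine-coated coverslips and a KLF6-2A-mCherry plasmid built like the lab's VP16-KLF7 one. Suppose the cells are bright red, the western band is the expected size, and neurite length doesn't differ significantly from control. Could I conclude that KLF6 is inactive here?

I'd be judging a natural protein by a modified version, with only a relative's success to vouch for the modification. Tolerance doesn't reliably run in families, and evidence that a protein is present doesn't show that it is fully working.

My fluorescence and blot would be evidence of just that kind. Unlike VP16-KLF7, which works in this layout, KLF6 can look nearly inert in it, and the explanation is still unknown. I could be writing off a gene that lengthens neurites by roughly 40% at this age.

So a negative would count only with untagged KLF6. I'll clone it with its stop codon under CMV and co-transfect four parts with one part separate EGFP plasmid. Controls will get EBFP at the same ratio and total DNA, and I'll verify raised KLF6 in green cells before concluding anything.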